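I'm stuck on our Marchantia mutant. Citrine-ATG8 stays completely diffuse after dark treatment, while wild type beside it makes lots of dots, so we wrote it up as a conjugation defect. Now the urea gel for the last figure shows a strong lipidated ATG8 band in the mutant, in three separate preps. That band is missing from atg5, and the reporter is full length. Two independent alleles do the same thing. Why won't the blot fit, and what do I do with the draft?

The blot is probably right: your mutant can conjugate ATG8. Dots require lipidated ATG8 to be concentrated on autophagic structures, so diffuse Citrine never established a conjugation defect. With two alleles, three preps and the atg5 control, I'd consider these explanations, in order:

1. ATG8 is lipidated but spread over another membrane, or on precursors too small to resolve. Using the same dark treatment as for imaging, spin cleared, detergent-free extracts at 100,000 g alongside wild type and atg5. Citrine-ATG8 that pellets and is released by detergent, but not salt, supports this. The pellet cannot tell you which membrane, so then image it with ER, tonoplast and plasma membrane markers.
2. Endogenous ATG8 is lipidated but the reporter is not, even though it is full length. Probe the same fractions with anti-GFP and anti-ATG8. If only the endogenous protein pellets, use immunostaining or a fresh reporter line.
3. The band is another ATG8 species, such as unprocessed precursor. This is less likely, and sensitivity to phospholipase D would confirm lipidation.

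Hold the draft, keep the blot and remove the conjugation claim. Add a free Citrine release assay, and look for vacuolar autophagic bodies after dark treatment with 1 µM concanamycin A. If delivery is blocked, rewrite around a gene needed for autophagosome formation but dispensable for ATG8 lipidation. Leave the exact step open: lipidation does not need the initiation protein ATG13 in Arabidopsis, so your band may not mean that initiation is normal. That could well be the more interesting paper, with this gel as an early figure.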